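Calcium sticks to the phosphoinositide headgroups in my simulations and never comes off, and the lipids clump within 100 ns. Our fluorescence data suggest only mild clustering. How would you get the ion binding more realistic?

The likeliest cause is force-field overbinding, because fixed full charges omit electronic screening and exaggerate calcium bridges between phosphates. I'd work through these steps:

1. Switch to a charge-scaled model, with calcium at +1.5 and matching scaled headgroups. For CHARMM users, prosECCo75 is a natural starting point, though you should check coverage of your phosphoinositide. The quicker alternative is full charges with calcium-phosphate NBFIX corrections, provided they cover the monoester oxygens. Don't combine the two.

2. Check the ion concentration. Neutralising with calcium can put you far above experimental loading, so neutralise with potassium, add about 150 mM KCl or your buffer's equivalent, and add calcium sparingly. One free ion in a 10 nm cube is already 1.7 mM.

3. Check protonation. PIP2 carries about −4 near neutral pH, and the fully deprotonated form binds too strongly.

Restart from dispersed lipids, since existing clumps may outlast the run. Compare old parameters, new parameters and a calcium-free control, using three replicas of 300 to 500 ns. Clumping without calcium points to lipid or monovalent ion parameters.

Real calcium binding can be long-lived, and fluorescence may miss nanometre clusters, so compare at matched lipid fraction and validate against zeta potentials or binding data. If overbinding persists, test a small system with a polarisable model such as Drude, where parameters are available.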